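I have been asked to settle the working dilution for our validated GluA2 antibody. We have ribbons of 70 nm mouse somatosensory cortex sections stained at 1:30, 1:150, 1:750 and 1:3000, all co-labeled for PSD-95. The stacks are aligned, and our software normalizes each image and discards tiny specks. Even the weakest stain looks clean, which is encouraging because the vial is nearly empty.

What I need is synapse density, meaning GluA2 puncta colocalized with PSD-95 divided by tissue volume. I could look for a peak in the fraction of puncta at synapses, but with this processing it should stay roughly flat over a hundredfold dilution. Synaptic and nonsynaptic puncta vanish together, so that clean stain might retain only half to an eighth of the detections. I will take the greatest dilution that preserves density and save the fraction for comparing antibodies. Evidence for flatness is limited, so I will plot both.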